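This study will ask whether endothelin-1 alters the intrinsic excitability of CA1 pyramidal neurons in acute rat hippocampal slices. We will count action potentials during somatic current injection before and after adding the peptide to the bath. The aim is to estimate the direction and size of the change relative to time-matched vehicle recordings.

Analysis will begin with 200 pM. In male mouse basolateral amygdala slices, that concentration reduces firing partly, whereas 1 nM eliminates evoked spikes and appears to constrict vessels and destabilize recordings. A routine nanomolar dose could therefore yield ambiguous zeros that vehicle cannot explain.

Because carryover to rat hippocampus is unproven, pilot slices will receive 200 pM followed by 1 nM while we log spikes, vessel diameter, resting potential, and series and input resistance. We will score nanomolar silence as inhibition only where tissue remains motionless, the neuron remains healthy, and stronger current or washout restores firing.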